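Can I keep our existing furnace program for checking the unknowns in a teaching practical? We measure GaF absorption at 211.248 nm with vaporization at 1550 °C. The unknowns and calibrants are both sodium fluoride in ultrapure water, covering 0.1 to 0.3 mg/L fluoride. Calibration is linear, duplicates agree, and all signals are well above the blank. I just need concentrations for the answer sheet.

Running hot against aqueous standards is common, but it gives biased GaF results when samples contain calcium or phosphate. Extra heat makes calcium suppress the signal and strengthens phosphate's overlapping spectrum, which is why such samples are vaporized near 1300 °C.

Your unknowns contain only sodium fluoride and water, so neither interferent is present. Any sensitivity lost at 1550 °C is lost equally by the calibrants. Keep your program, subtract the blank, and read the concentrations from the calibration line as you normally would.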